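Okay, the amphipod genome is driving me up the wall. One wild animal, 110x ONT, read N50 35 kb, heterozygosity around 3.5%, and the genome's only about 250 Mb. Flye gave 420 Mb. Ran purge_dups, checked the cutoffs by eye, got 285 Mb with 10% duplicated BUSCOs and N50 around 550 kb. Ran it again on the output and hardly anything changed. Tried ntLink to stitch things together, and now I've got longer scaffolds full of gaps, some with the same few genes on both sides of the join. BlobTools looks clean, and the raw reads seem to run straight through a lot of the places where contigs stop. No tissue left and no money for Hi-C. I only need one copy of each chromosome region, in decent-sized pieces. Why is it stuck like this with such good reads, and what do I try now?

At 3.5% heterozygosity, Flye probably alternates between merging and separating haplotypes, breaking contigs at the transitions. Purging can't rejoin them, and ntLink is likely joining overlapping allelic ends, hence the repeated genes. Drop those scaffolds and reassemble without the haplotigs' reads, so Flye meets fewer forks.

1. Align reads to your purged contigs plus haplotigs with LAST and last-split. Discard those mostly on haplotigs, keeping unaligned reads.

2. Rerun Flye on the rest with --min-overlap 10000.

3. Repeat until purge_dups flags nothing, resetting cutoffs each round because filtered regions drop to half depth.

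4. Polish the round best balancing N50 and BUSCO duplication, not necessarily the last.

Gains in amphipods are uncertain, so compare against your 550 kb draft. Aim for roughly 250 Mb with BUSCO completeness preserved, and check that unfiltered reads give mostly full depth and span the old breaks.

With R10.4.1 super-accuracy reads, also try hifiasm --ont, keeping the primary assembly and purging only if needed. With older reads, fall back on Canu's haplotype-separating settings (expect nearly 500 Mb, then purge and polish) or the quicker NextDenovo.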